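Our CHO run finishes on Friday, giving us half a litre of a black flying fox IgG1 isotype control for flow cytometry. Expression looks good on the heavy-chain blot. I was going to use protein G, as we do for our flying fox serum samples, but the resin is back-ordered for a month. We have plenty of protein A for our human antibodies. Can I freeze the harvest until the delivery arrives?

You needn't wait, because recombinant black flying fox IgG1 purifies on protein A as well. Your serum samples contain polyclonal IgG, whose preference for G need not hold for one subclass. A recombinant antibody's resin should be chosen from its own subclass and Fc contact residues.

Load Friday's clarified harvest onto protein A below capacity, wash, elute at pH 3.0 and neutralise promptly. Equal yield on the two resins isn't established, so keep the flow-through and check it for heavy chain. You only need G if substantial intact antibody remains there.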